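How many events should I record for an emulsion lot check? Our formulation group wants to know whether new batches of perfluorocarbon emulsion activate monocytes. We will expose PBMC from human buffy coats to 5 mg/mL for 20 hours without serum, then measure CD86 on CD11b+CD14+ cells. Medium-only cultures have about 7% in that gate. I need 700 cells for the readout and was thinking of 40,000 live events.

Start with 200,000. Your exposure amounts to overnight labeling, which can reduce the measured CD11b+CD14+ frequency to 0.06–0.12 times that of an identically handled control. You might have only 0.4–0.8%, which overwhelms your fourfold cushion.

Use target / (control fraction × 0.05), here 700 / (0.07 × 0.05). Divide the answer by viability and by retention through staining and gating to get cells per tube, and stop on 700 monocytes. The multiplier has had little testing, so try paired cultures from several buffy coats, with realistic transit times, and reset it slightly below your lowest treated-to-control ratio.

Also assess absolute monocyte recovery for every lot, since high viability and low-attachment plastic do not guarantee it. Examine the vessel and stain a cold EDTA rinse to look for stuck cells. Add CD64 with HLA-DR to find cells whose CD14 has dimmed. Either explanation is possible, and no harvest change is known to solve the problem.

If most monocytes are missing, normal CD86 on the remainder cannot by itself clear a lot, however many events you collect.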